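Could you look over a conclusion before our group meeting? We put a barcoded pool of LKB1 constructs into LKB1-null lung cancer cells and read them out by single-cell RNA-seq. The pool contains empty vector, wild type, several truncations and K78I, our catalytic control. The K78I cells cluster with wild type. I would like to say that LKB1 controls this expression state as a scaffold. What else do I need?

Such clustering can arise when a little kinase activity saturates the response. K78I keeps around a tenth of normal activity, so it can look null for tumor growth yet recover transcription and anti-PD-1 response.

Add barcoded D194A, which is inactive and should cluster with empty vector. Check protein abundance, localization, partner binding and phospho-AMPK in separately transduced cells, since barcodes report none of these and that tenth is approximate. If otherwise intact D194A fails to rescue, conclude that low activity probably suffices. Argue for scaffolding only if it also joins wild type.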